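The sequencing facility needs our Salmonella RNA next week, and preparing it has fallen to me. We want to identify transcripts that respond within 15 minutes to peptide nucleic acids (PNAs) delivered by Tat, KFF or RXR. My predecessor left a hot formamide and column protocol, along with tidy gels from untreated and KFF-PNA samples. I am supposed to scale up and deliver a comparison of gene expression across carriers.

That comparison assumes extraction behaves equally in every group, and those gels leave out the group I most need. Cells given Tat-PNA can yield strongly shifted 23S and 16S bands after hot formamide, column or no column. I might then reject good cultures at quality control or confuse preparation differences with biology. Whether read counts would change is unknown to me.

Adding a free Tat control would miss the problem. My pilot must cover every whole conjugate, targeting and scrambled, alongside untreated cells.

I'll stabilize about five million cells per sample with RNAprotect, pellet them, and digest for 5 minutes at room temperature using 0.5 mg/mL lysozyme in TE (pH 8.0). Next come 3.5 volumes of RLT, ethanol to 60%, and miRNeasy purification. TRIzol is a poor fallback because it can under-recover long RNAs.

Libraries can proceed once equal loads show aligned rRNA on a denaturing gel. For any mismatch, I'll lyse one treated culture both ways with matching columns. All sequenced samples will then share one validated extraction.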